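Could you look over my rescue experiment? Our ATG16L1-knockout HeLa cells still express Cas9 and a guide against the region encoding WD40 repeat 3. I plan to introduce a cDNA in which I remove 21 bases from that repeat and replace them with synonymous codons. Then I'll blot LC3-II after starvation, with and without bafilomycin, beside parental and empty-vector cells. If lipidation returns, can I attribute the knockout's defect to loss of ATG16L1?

Run the rescue as you describe it, comparing LC3-II across the three lines. Trouble arises when amino acids are missing: in reconstituted HeLa knockouts, losing one WD40 repeat essentially abolishes canonical lipidation, while losing the entire domain permits it but delays induced autophagy and lowers basal turnover. Labs differ on this, so people making such deletions should check theirs. Your synonymous replacement, however, encodes ordinary full-length ATG16L1 with its propeller complete. If LC3-II returns with the cDNA and stays absent with empty vector, attribute the defect to loss of ATG16L1.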